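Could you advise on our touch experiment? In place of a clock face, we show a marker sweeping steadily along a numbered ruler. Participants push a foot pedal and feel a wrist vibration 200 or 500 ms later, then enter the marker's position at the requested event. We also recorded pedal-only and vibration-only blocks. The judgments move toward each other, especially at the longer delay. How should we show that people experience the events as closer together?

Your ruler works as a clock, and it shares a clock's weakness: people can give the position of the wrong event. Doing so on 3% of trials would move each mean about 6 ms at your short delay and 15 ms at your long one. Growth with delay therefore cannot establish binding. I would proceed as follows.

1. Convert positions to milliseconds from the pedal push, keeping answers near the other event.
2. Build each participant's pedal and vibration distributions as normals with their baseline means and variances, offsetting vibration by the delay. This is your null model.
3. Fit a mixture that draws from the unrequested event with probability p, shared across both judgments.
4. Fit causal-inference models, which pull the signals together according to how likely they are to be connected.
5. Compare AIC per participant. Decide in advance to show results both including and excluding those whom the mixture fits best.

The arithmetic carries over to your apparatus, but I cannot say how well the models will separate there. Simulate each with your delays and trial counts, and check that fitting identifies the one you simulated.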